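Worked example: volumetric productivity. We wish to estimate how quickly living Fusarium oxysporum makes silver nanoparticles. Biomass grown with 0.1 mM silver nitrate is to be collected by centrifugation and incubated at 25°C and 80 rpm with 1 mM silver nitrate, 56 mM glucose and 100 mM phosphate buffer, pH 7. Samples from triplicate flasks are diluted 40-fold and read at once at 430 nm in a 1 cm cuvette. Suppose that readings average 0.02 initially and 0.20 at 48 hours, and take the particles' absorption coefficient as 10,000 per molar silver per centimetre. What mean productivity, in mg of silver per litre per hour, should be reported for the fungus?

The absorbance rise is 0.18, or 7.2 after correcting for dilution. Dividing by 10,000 gives 0.72 mM particulate silver, which is 72% of that supplied. Any competing source of signal must be judged against this large conversion.

Glucose feeds the fungus, but it is also a reducing sugar in considerable excess and could make particles by itself. Efficient reduction of silver by glucose, however, normally needs alkali or heat. At pH 7 and 25°C it is slow, and nitrate and phosphate supply no reducing power. Shifting the answer by even a tenth would require about 0.07 mM of chemical reduction, and accounting for most of it would require several times more. A minor contribution is likelier, which a flask without biomass could quantify.

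Phosphate holds the pH, but it can also form yellow, light-sensitive silver phosphate. Very little is present as the fully deprotonated ion at pH 7, so 1 mM silver is only around the solubility limit, on a rough estimate. Any precipitate should form early and redissolve as silver is consumed or the sample is diluted 40-fold. It is a poor candidate for an absorbance of 7.2 developing over two days.

The centrifuged biomass brings scattering fragments and perhaps particles formed during growth in 0.1 mM silver. These are covered by the initial reading, which is only a tenth of the final one. Substantial new turbidity is unlikely without a usable nutrient supply for growth in this silver-rich buffer. Gentle shaking should shed little material, and immediate reading leaves little time for settling or aggregation.

The straightforward calculation therefore stands. Multiplying 0.72 mmol/L by 107.9 mg/mmol gives about 78 mg/L, and dividing by 48 hours gives a mean productivity of about 1.6 mg of silver per litre per hour.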